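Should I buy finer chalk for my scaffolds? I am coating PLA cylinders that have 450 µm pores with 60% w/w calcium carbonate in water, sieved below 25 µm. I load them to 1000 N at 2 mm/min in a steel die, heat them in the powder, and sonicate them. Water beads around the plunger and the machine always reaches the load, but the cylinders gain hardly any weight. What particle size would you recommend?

Keep your powder and raise the plunger speed to 100–200 mm/min, in displacement control, straight to 1000 N. Your particles already fit easily. At 2 mm/min, water probably has time to escape, leaving a paste too stiff to enter even though the load is reached. Check overshoot on a spare, and if it approaches yield, lower the stop trigger while keeping the speed. The evidence is preliminary and the explanation unproven, so confirm it by comparing mass gain and cut sections at both speeds with force and heating unchanged.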